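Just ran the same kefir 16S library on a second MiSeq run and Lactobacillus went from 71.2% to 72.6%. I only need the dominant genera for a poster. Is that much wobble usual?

Yes, that is normal. A shift of 1.4 percentage points, about 2% of the value, is well within the usual variation between MiSeq runs. Small differences in clustering, read quality and filtering, along with random sampling of reads, easily account for it. Lactobacillus dominates either way, and there is no need to sequence again.

For the poster, I would do the following:

1. Check that the other main genera are also similar in both runs, using the same pipeline and database.
2. Use the run with more good reads, or add the genus counts together and recalculate the percentages. Both runs came from one library, so they count as one sample and should not supply error bars for biological variation.
3. Round to whole numbers and report Lactobacillus as about 72% of 16S reads, since read share is not exactly cell share.
4. Show a simple bar chart of the top five or so genera, grouping anything below about 1% as "Other".

It is worth naming your database and version in the methods, because Lactobacillus was split in 2020. The kefir species L. kefiranofaciens stayed in the genus, while L. kefiri moved to Lentilactobacillus, so older databases lump them together. If your chart covers only these data, label it "bacterial composition", as 16S misses the kefir yeasts.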